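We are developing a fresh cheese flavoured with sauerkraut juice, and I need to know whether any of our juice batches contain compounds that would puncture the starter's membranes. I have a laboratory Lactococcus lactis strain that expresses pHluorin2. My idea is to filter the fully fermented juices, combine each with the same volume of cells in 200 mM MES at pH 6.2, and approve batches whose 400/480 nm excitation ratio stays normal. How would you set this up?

Bring the juices to pH 6.2 with NaOH before they touch the cells. Sauerkraut juice carries plenty of lactic acid, and such samples can darken pHluorin2 and abolish its two peaks even in your buffer. A damaging batch could then give a normal ratio, and a harmless one could fail.

Incubate the 1:1 mixtures for 30 minutes, with a salt-matched blank and a control that you have verified fully permeabilizes your strain. Record emission at 520 nm after excitation at 400, 440 and 480 nm. Accept a well only when its 440 nm signal is below the average of the other two, especially for batches you intend to approve. Otherwise, measure its pH and repeat it. Run full scans on weak or doubtful wells.

For accepted wells, use R = F400/F480 to calculate percent intact = 100×(R − Rpermeabilized)/(Rblank − Rpermeabilized). Flag values of 50% or less and confirm them with freshly adjusted juice.

The effect is known from limited work with a Listeria sensor, so compare your strain's spectra in raw and neutralized juice. A pass covers only the strain and dose tested.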